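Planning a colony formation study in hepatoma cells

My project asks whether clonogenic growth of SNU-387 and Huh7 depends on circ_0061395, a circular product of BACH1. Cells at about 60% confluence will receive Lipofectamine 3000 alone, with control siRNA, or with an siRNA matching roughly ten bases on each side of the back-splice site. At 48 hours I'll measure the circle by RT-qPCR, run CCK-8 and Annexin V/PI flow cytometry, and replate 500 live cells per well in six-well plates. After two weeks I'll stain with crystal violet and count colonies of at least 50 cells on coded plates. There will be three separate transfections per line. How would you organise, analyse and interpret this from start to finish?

Each half of the junction sequence also occurs in linear BACH1, so unintended silencing deserves consideration. However, about ten paired bases are too few for efficient Ago2 cleavage, making substantial loss unlikely. Seed-mediated repression of other transcripts remains possible, as with any single siRNA.

Lipofectamine and detachment can injure membranes, raising Annexin staining and lowering plating efficiency. The control siRNA shares these exposures, so they should not create a difference. Harvest gently, include floating cells for flow cytometry, and wash out EDTA because Annexin binding requires calcium.

The design is sound. First confirm knockdown with divergent primers, measuring linear BACH1 alongside using exons outside the circle. Then calculate colonies per 500 cells, average wells within each transfection, and compare targeting with control siRNA, paired by experiment and separately for each line. The reagent-only arm reveals control siRNA toxicity. Fewer colonies with the circle depleted and BACH1 preserved would support a contribution to clonogenic growth, best confirmed with a shifted junction siRNA or rescue. Increased Annexin staining would suggest death, while lower CCK-8 alone would suggest reduced proliferation or metabolism. Because knockdown fades over two weeks, unchanged counts would not exclude a later requirement.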